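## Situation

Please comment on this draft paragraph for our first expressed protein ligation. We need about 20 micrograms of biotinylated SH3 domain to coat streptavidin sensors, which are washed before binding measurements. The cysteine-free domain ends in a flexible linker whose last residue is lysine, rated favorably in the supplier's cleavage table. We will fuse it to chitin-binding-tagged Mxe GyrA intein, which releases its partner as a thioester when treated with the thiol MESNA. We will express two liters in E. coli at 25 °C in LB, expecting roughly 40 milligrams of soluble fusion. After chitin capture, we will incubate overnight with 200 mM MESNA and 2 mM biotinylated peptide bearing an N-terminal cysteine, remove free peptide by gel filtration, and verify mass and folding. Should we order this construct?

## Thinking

The amount you need sets how much each possible failure matters, so I will start there. From their usual sizes, an SH3 domain with a linker is about 8 kilodaltons and the tagged intein about 28. Forty milligrams of fusion therefore contains roughly nine milligrams of domain, and twenty micrograms requires an overall recovery of about a quarter of one percent.

Some fusion could cleave inside the bacteria, losing the domain before chitin capture. That depends on the residue next to the intein, and yours is rated favorably. The table does not necessarily describe what happens after release, though. A terminal lysine carries an amine that could attack its own thioester to form a lactam, and water can hydrolyze the thioester too. At ordinary ligation pH that amine is mostly protonated, while 2 mM cysteine peptide should compete well. Even if you lost half the fusion early, ligated only a tenth of the rest and recovered half of that, you would have over ten times your requirement.

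Incomplete ligation could matter for purity, since gel filtration will probably not separate ligated from unligated domain. But the unligated material has no biotin and should leave when the sensors are washed. Free biotinylated peptide is the contaminant that could compete for streptavidin, and you already have a step to remove it.

Could the chemistry alter the domain you end up measuring? Overnight exposure to 200 mM MESNA would threaten disulfides, but your domain has no cysteines. Ligation introduces one at the junction, where the flexible linker keeps both it and the biotin away from the binding surface. Your mass and folding checks would reveal an unexpected adduct or a damaged preparation.

The yield remains an estimate until you express the protein, but I see no likely loss large enough to consume this margin, and I am quite confident you will have enough usable material. Order the construct and keep the paragraph as it stands.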